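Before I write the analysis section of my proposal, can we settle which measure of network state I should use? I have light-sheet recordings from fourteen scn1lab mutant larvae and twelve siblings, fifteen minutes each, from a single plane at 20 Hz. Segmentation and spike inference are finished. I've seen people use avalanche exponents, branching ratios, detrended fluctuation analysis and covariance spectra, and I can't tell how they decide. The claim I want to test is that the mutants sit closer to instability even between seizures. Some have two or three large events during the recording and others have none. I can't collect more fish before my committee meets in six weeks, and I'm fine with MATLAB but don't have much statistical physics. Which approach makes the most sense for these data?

I'd use the branching ratio, estimated by multistep regression on the activity between seizures. It addresses your claim directly, because a network nearer instability takes longer to recover from fluctuations, and it tolerates recording only a fraction of the neurons, provided you have enough cells. Your 18,000 frames per fish should be enough.

Sum the inferred spikes across cells in the same anatomical region in each fish. For each lag k from 1 to about 40 frames, find the regression slope of activity at t + k against activity at t. Fit those slopes to b*m^k + c with lsqcurvefit, extending the lags if the curve hasn't flattened. Report m and the decay time, which is -50/ln(m) in milliseconds. Your prediction is a longer decay in mutants.

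Removing seizures matters most, since a single one can dominate the fit. Apply one detection rule to both genotypes, exclude from about 10 seconds before each event to 60 seconds after, and check that doubling those margins changes little. Drop movement frames too, and never pair frames across a gap. Compare genotypes with a permutation test on one value per fish, and show the mutants without seizures separately. A shift in those would be your most persuasive evidence, though only fairly large effects will be detectable with 26 fish.

Match cell counts, because summing a small, fixed set of cells into imaging frames can bias m downward, making the genotype with fewer cells look more stable. Plot m against count using random subsets from each fish. Blind to genotype, choose one count where the curves level off, provisionally 125 or more, and average m over repeated draws at that count. Exclude and report fish below it, and check that the result holds at other counts, including one that restores them.

Compare event rates and noise between groups. Also shift each cell's trace circularly by a random amount and refit. The slow component should largely collapse, and whatever remains reflects single cells or leftover calcium decay. Slower shared input can also lengthen the decay, so describe a positive result as consistent with reduced stability.

The covariance spectrum makes a good second measure if the exponential fits are poor, using the leading eigenvalue's share of variance at matched cell counts. I'd skip avalanche exponents, which are sensitive to thresholds and subsampling, and detrended fluctuation analysis, which needs longer uninterrupted stretches than some of your mutants will provide.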